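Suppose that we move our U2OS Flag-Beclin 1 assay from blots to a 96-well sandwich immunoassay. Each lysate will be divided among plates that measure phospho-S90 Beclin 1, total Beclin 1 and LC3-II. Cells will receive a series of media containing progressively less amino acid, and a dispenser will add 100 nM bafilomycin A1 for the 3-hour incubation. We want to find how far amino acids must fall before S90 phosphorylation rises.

Most people would dose the whole plate and subtract the full-medium wells as background. That works only if the inhibitor contributes nothing, or contributes equally at every nutrient level.

Consider what produces each reading. Let P be background-corrected phospho-S90 divided by total Beclin 1. Without drug, P is the resting level plus the nutrient response. With drug, there is a third term, because this bafilomycin treatment itself causes S90 phosphorylation in fed U2OS cells. The phosphate is really on the protein, so a plate reader counts it just as a blot does.

Subtracting treated full-medium wells therefore leaves the nutrient response plus any change in the drug term. That term need not stay constant as amino acids fall, so the curve could flatten and its apparent threshold could move. Omitting the drug removes the term altogether.

Program paired vehicle and bafilomycin wells at every amino acid level, including full medium. Obtain flux from the LC3-II difference within each pair. Then calculate response = P(test medium, vehicle) − P(full medium, vehicle), and take the threshold from that curve.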